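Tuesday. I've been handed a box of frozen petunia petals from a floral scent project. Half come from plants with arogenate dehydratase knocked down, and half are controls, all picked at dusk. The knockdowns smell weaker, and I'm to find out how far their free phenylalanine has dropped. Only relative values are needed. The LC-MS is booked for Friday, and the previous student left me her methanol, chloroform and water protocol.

What would pile up behind that enzyme? Arogenate could, and it needs only mild acidity to become phenylalanine. With her water step, I could convert about half of it and recreate in the tube the very product the knockdown removed. I might conclude that phenylalanine had hardly fallen. A phenylalanine spike would recover nicely and tell me nothing about this.

So I'll keep the cold methanol:chloroform extraction, but each 175 µL of supernatant gets 75 µL of chloroform and 135 µL of chilled 1% 2-amino-2-methyl-1-propanol at pH 10. After freeze-drying the top layer, I'll keep it alkaline in 80% methanol with 1 mM NaOH.

I also need the zwitterionic HILIC column, because arogenate makes phenylalanine ions in the spectrometer too. Fragment spectra won't distinguish them, so I'll locate the real peak with a standard and treat the later one at m/z 164.071 as arogenate.

For ratios I can skip labelled arogenate. I don't know how large the effect is in these petals, though, so I'll prepare parallel aliquots with water and no NaOH. More phenylalanine and less arogenate there would indicate conversion.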